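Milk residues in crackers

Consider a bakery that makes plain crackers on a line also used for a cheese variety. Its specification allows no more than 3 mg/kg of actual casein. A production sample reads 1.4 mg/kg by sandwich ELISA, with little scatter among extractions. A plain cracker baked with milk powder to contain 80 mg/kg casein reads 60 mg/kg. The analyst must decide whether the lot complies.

Such readings arise when protein is extracted from a baked food and compared with kit standards that never went through that bake. Only part of the protein registers, and that fraction can depend on concentration. For egg in cookies, it can roughly halve between about 100 mg/kg and a few mg/kg. The evidence is narrow, so milk needs its own check.

The control's 75% recovery suggests a passing 1.9 mg/kg. However, the lot fails at any recovery below 1.4/3, or 47%, and close replicates cannot exclude that. It should be held.

Bake a blank and references at 1.5, 3, 6 and 15 mg/kg, adding diluted milk premix to the dough and basing concentrations on finished mass. Extract each repeatedly alongside the sample. Unless recovery proves flat, convert the reading y using the references on either side: content = c1 + (y − y1)(c2 − c1)/(y2 − y1), where c1 and c2 are true contents and y1 and y2 their readings. Do not extrapolate below the lowest. Release requires a reading below an independently prepared 3 mg/kg reference by more than the measurement uncertainty.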